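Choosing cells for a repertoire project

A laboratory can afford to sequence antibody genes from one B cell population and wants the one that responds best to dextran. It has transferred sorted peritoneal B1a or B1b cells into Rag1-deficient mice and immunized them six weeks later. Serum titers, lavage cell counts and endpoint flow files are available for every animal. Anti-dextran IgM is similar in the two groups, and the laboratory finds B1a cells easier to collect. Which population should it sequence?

Choosing B1a cells because the titers match could spend the budget on the weaker responder. Mice given B1a cells can hold both subsets weeks later, through CD5 loss or outgrowth of contaminants, while mice given B1b cells stay mostly B1b. Both groups may therefore owe their antibody to CD5-negative cells. Dividing by total B cells leaves this hidden. Base the choice on what each animal contained at the end.

1. Match each serum sample to that mouse's lavage.
2. Identify B1 cells as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative. Only then divide them into CD5-positive B1a and CD5-negative B1b cells, using a staining control and intact wild-type cells to place the boundary.
3. For both subsets in every recipient, calculate subset number = live lavage cells × subset fraction of live cells. Plot the counts by group. This is the decisive check, because the original comparison stands if the phenotypes held.
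4. Confirm functional reconstitution with total IgM.
5. Plot anti-dextran IgM against each count, marking the groups. Calculate Spearman correlations and inspect each group separately, since pooling can create a trend.
6. Given enough mice and counts that are not strongly correlated, fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1), and compare b with c. Otherwise, describe the plots.

Titers that follow B1b numbers in both groups favor sequencing CD5-negative cells. If total B1 number predicts equally well, engraftment may be the explanation, and the choice remains open.

Before committing, count splenic antibody-secreting cells and examine unimmunized recipients, because responders migrate and may lose CD5 on activation. Establishing ancestry requires congenic or allotype-marked donors. Evidence for this drift is limited and laboratories report mixed results, so let your own counts show whether it occurred.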